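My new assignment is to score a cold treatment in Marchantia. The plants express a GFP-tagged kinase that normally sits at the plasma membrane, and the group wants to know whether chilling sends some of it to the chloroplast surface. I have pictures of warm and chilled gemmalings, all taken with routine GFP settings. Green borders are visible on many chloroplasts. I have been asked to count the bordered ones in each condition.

Before counting, I need to know what is glowing. Native chloroplast fluorescence can draw a border in the GFP channel, so a tidy shape and chlorophyll's red maximum give me no assurance. I could end up scoring background as recruitment.

I have little evidence to go on for liverworts. I will therefore include warm and chilled wild type, keeping laser power, gain and display range fixed.

Our confocal cannot measure lifetimes, so the decision will rest on spectral unmixing. I will collect a GFP reference from labeled plasma membrane clear of plastids, and background spectra from wild-type chloroplasts at each temperature. Then I will acquire emission series from the tagged plants and see whether the borders contain a GFP component.

I will also tune excitation and detection to suppress background. If the borders go while the plasma membrane stays bright, I will treat them as autofluorescence, remembering that a small kinase pool could escape detection.

Only borders identified as GFP get counted, and those will still need markers to distinguish envelope from surrounding cytosol.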